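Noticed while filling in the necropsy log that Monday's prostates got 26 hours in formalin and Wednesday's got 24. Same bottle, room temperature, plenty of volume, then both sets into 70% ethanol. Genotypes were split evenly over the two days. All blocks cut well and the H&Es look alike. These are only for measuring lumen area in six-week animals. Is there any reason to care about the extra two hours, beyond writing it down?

No, 24 versus 26 hours makes no practical difference to lumen area. Mouse prostates are adequately fixed for morphology at either time, and any extra shrinkage over those two hours is negligible beside that from processing and the variation between animals. With genotypes split evenly across days, even a small day effect wouldn't bias your comparison.

Keep the times in the log, report fixation as 24 to 26 hours, and analyze the two sets together. When you measure, compare the same lobe and a similar region along the ducts, work blind to genotype, and treat each mouse as one data point.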